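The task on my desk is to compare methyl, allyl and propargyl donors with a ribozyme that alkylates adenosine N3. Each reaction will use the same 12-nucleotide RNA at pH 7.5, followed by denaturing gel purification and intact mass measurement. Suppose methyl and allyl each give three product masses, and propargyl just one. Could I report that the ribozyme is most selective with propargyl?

I'd be counting species after preparation and crediting them all to the catalyst. Wherever a product is delicate, preparation can split one form into several and inflate the apparent variety. Membrane proteins warmed in SDS detergent do this on blots, forming aggregates that pass for natural sugar-modified versions.

The chemistry is different here, but my gel workup could likewise supply the extra species, and I'd mistake incomplete conversion for poor selectivity.

N3 adducts probably take up water, open to a formamide and then deformylate. Methyl and allyl convert only partly, so one adduct can give three masses: +14.02, +32.03 and +4.03 for methyl, or +40.03, +58.04 and +30.05 for allyl. Propargyl looks clean because essentially all of it passes from +38.02, beyond +56.03, to +28.03, a still-clickable aminoimidazole that is hard to spot at 260 nm. I'll check the peaks against these values, and measure a crude aliquot of each reaction beside unmodified RNA before claiming anything about selectivity.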